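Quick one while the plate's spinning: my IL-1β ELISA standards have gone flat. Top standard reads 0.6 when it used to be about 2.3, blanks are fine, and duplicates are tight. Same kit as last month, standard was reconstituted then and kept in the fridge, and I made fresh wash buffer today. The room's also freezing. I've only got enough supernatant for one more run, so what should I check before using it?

My best bet is the standard, since dilute IL-1β loses activity over a month in the fridge. Reconstitute a fresh vial, and freeze single-use aliquots at −80°C if the insert allows.

The cold room could also be slowing binding and colour development. Warm reagents for 30 minutes and incubate at 22 to 25°C. Less likely are tired conjugate or a wash buffer mistake, so check the dilution and that it contains no azide, which inhibits HRP.

Keep your supernatant frozen and run old and fresh standards side by side in the warm. If only the fresh one recovers, it was the standard, and if both do, it was temperature. If neither does, replace the wash buffer, conjugate and TMB. Commit your samples once the top standard is back near 2.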